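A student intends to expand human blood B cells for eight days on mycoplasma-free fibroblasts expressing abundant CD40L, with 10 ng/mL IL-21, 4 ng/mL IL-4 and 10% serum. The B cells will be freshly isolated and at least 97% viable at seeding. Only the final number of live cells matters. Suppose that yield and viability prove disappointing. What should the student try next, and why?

Model answer: Damaged starting material is an unlikely culprit, since the cells go in fresh and almost all alive. The recipe, though, assumes that individually useful stimuli remain useful together. Where the response to one depends on the level of another, that assumption can fail, and the instinct to rescue a culture by giving more of everything may deepen the problem.

IL-4 has a reputation as a survival factor, yet alongside CD40L feeders and IL-21 it can lower both survival and yield, even at 1 ng/mL. Abundant CD40L increases the damage. Possibly CD40 drives division while IgE switching creates breaks that require arrest, but this is a hypothesis. A student who diagnosed understimulation would therefore adjust in the wrong direction.

The next attempt should use 10 ng/mL IL-21 alone on the same feeders, beside the original recipe, with absolute live counts and viability measured on day eight in several donors. Extra IL-21 or BAFF is unlikely to add much over this period. Were IgE required, IL-4 would stay, and the student would change to plentiful low-expressing feeders. As the goal is cell number, IL-4 should go.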